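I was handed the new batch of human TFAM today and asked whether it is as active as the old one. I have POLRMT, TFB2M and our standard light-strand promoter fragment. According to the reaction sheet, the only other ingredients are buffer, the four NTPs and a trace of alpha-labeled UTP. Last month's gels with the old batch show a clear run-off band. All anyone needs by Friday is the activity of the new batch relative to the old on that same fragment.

Most people would run the two batches side by side and compare band intensities, and I think that is right. The thing I remember about this promoter concerns reactions started with a short RNA. Its three identical opening bases make a dinucleotide slip or reach a dead end, and the seemingly anchored +2 to +4 trimer primes badly, so one uses the phosphorylated +1 to +3 trimer. My sheet has no primer on it. Every chain starts from NTPs, which leaves me no such choice to get wrong. Both batches also yield the same transcript, so the label per molecule cancels in a ratio.

I will measure both protein concentrations the same way and make matching dilution series, including a tube without TFAM. I need the whole curve because excess TFAM inhibits, and a single concentration could mislead me. I will use one master mix, stop the reactions while product is still rising linearly, and load them on one gel. Then I will subtract background and divide new-batch counts by old-batch counts at each concentration. An independent repeat will help me judge whether any difference exceeds ordinary scatter.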